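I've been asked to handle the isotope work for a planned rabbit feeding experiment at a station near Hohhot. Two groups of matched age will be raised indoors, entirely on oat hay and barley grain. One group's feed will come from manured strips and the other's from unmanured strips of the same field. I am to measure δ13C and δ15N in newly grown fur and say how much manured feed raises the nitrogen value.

Oats and barley are both C3, and these rabbits will eat nothing else. I would worry if one group got more of its nitrogen from wild C4 annuals, whose leaves around here average about 2‰ higher in δ15N than those of biennial and perennial C3 herbs. Then I'd check that gap locally, as labs don't agree on it, and subtract its contribution. But with C4 intake at zero in both groups, that contribution is zero whatever the gap. I'll compare mean fur δ15N directly and report the difference as the effect of manured feed.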